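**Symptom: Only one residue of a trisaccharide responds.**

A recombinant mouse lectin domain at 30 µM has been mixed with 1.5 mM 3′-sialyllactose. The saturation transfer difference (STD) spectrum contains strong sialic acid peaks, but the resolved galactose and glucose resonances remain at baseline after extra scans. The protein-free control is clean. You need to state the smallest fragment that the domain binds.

STD sees only nonexchangeable protons within about 5 Å of protein protons, so it misses hydroxyl contacts in D2O. Galactose can therefore be silent, including H3 at the linkage, while forming roughly 30% of the interface and being necessary for detectable binding. The frequency of this is not established.

**Action:** Run 2-O-methyl-α-Neu5Ac, the sialic acid glycoside, and 6′-sialyllactose alongside the parent under matched conditions. Binding by all three means that sialic acid suffices. Binding by the parent alone implicates galactose and its linkage. Quote the tested concentration with every negative.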